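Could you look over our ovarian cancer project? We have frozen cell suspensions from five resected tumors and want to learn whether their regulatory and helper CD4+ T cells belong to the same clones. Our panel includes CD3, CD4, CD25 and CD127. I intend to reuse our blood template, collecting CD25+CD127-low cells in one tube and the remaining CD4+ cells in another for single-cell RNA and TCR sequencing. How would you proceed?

I would add a tube for CD25+CD127+ cells. In breast tumors, they can look like activated Tregs and share many clones with them, so leaving them among helpers can inflate the apparent overlap. That evidence is limited, and you will need to verify it in ovarian cancer.

1. Collect CD25-negative, CD25+CD127-low and CD25+CD127+ cells separately, and measure purity. If cells are scarce, index-sort all CD4+ T cells.
2. Compare the double-positive cells with both other fractions from the same tumor. FOXP3, CTLA4, CCR8 and LAYN support Treg-like identity. CD40LG, TCF7 and ANXA1 without those genes support conventional identity.
3. Inspect the Treg tube for cells with little FOXP3 and high CXCL13, PDCD1 and IFNG, whose identity is uncertain.
4. For each patient, report the three pairwise Morisita–Horn similarities, the clones found in all fractions, and the proportion of Tregs whose clones appear in each other fraction.
5. Question clones that dominate one tube but barely appear in another, since 1–3% contamination can explain them.

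Merge fractions only afterward, to see how much the blood template would have changed your answer.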